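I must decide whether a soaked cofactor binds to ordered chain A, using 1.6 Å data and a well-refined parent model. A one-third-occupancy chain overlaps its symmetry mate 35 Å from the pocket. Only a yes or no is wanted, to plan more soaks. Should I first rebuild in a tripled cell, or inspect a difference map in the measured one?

Overlaid alternatives make me wary, because an averaged map doesn't reveal which one owns a feature. The weak chain may well have side chains misassigned to its mate's density, and an artificial supercell would help to rebuild those.

But that ambiguity matters for features within the overlap, and my pocket is 35 Å away. A few misplaced, weakly occupied atoms there won't create or erase a cofactor-shaped peak here. Tripling the cell would also add no observations.

I'll take the second route: refine the parent model against the soak data with the pocket empty, inspect the mFo−DFc map at about 3σ, and judge the cofactor by its shape and contacts.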